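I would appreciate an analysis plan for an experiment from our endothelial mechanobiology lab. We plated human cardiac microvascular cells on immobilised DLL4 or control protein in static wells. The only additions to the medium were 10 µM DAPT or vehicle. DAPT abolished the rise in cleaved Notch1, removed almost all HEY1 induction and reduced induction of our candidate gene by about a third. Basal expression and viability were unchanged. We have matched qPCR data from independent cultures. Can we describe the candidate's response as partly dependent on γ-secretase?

Yes, provided the reduction holds across your cultures. A modest DAPT effect is ambiguous when Yoda1 is the stimulus, because DAPT can also reduce the calcium entry that starts that response. Your cells were activated directly by DLL4, so there is no Yoda1-evoked entry to weaken, and the ordinary inhibitor comparison applies.

Normalise Ct values to stable reference genes and express all four groups relative to vehicle-treated cells on control protein. Within each culture, calculate induction as expression on DLL4 minus expression on control protein, once for vehicle and once for DAPT. The fraction removed is 1 − (induction with DAPT / induction with vehicle). Report it with a confidence interval.

For the statistical test, examine the interaction between coating and drug on the ΔCt values, with culture as a blocking factor. Show cleaved Notch1 and HEY1 alongside the candidate to establish that the ligand and inhibitor both worked.

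If the interaction is supported, write that DLL4 induction of the gene is partly γ-secretase dependent, consistent with Notch signalling.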